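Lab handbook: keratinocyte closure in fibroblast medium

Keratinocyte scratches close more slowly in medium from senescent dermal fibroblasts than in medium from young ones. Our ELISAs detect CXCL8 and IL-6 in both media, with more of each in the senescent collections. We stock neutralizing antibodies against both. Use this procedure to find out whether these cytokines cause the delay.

1. Calculate 1 − young/senescent for each cytokine's concentration. This estimates the share to remove and roughly ranks batches, but gives no antibody dose.
2. Titrate the antibodies on scratched monolayers, separately and combined, at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, adjusted for potency. This matters most. If keratinocytes need some cytokine, one saturating dose replaces excess with shortage, and closure stays slow.
3. Run every dose in both media, because slowing in young medium exposes that shortage. Include serum to confirm motility, and isotype matched for total IgG to catch nonspecific effects.
4. From percentage closure, calculate rescue as (senescent with antibody − senescent with isotype)/(young with isotype − senescent with isotype). An antibody-slowed reference would exaggerate recovery.
5. Take the lowest dose giving nearly 1 without slowing closure in young medium. Confirm it and its neighbors on independent batches, retitrating when cytokine levels change.
6. If controls slow and nothing rescues, try lower and intermediate doses, since the window can be narrow.
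7. Add graded recombinant cytokines to young medium, because an intermediate optimum is only a hypothesis here.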